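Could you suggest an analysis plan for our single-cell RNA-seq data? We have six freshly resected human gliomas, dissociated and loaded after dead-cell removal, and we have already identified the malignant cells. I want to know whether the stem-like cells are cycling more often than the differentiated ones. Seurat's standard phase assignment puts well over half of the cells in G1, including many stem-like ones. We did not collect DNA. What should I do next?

You can work with the labels you have. I would hesitate if you were staging something like sorted S-phase mouse embryonic stem cells. There the default genes may be a poor match, and most cells can be called G1 merely because neither score is positive. Markers then need to be established against replication measured in the same cells. Your samples are human tumors containing a natural mixture of phases, just the setting those genes were drawn from, and plenty of noncycling cells are expected.

1. Normalize the malignant cells and score both states together, so that they share a reference.
2. Make the customary plots of MCM2, MKI67 and TOP2A beside the scores.
3. Within each tumor, calculate the proportion called S or G2/M separately for stem-like and differentiated cells.
4. Compare those proportions as pairs, treating each patient as one replicate and checking that sequencing depth is similar between states.

Describe the outcome as a difference in the fraction expressing a cycling program, and note that G1 includes quiescent cells. You need neither DNA libraries nor a custom panel for that conclusion.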